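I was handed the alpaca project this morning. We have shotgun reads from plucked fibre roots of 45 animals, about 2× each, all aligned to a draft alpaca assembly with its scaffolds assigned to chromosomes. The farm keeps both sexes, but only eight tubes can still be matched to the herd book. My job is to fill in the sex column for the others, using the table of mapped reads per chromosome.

Most people would first compare X coverage with autosomal coverage and borrow the human rules, calling females above 0.80 and males below 0.60. That assumes the reference recovers X reads about as well as any others. With an imperfect assembly, both sexes can sit low. Ewes on the sheep assembly Oar_v4.0 fall about a quarter short of the theoretical 1.0, enough to miss the female threshold. Incomplete assembly is only the suspected reason, and I don't know whether alpacas will behave similarly, so I must see the distribution before choosing any limits.

First I'll divide each chromosome's read count by its length, then divide the X value by each autosomal value. Averaging those ratios gives Rx. Their standard deviation over the square root of the number of autosomes gives its standard error, SE.

Next comes the step that matters most, which is plotting all 45 values together. I need two separate modes, because k-means would happily split a single sex in half. If I see only one, I'll need known males and females to interpret it. If I see two, I'll locate them using k-means with k = 2 and treat the higher as XX, even if it is well short of 1.0.

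Then I'll put one cutoff below the female group and another above the male group, with a space between. An alpaca is female if Rx − 1.96 × SE clears the higher cutoff, male if Rx + 1.96 × SE stays under the lower, and otherwise undetermined. The sheep values, 0.65 and 0.50, can't be assumed to transfer.

Finally, I'll check that the upper mean is roughly double the lower and that the eight herd book entries agree. A tight bunch of undetermined animals would send me back to my cutoffs, since extra reads won't cure a systematic shift. I'll save questions about mixed fibres or unusual karyotypes for animals outside both groups.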